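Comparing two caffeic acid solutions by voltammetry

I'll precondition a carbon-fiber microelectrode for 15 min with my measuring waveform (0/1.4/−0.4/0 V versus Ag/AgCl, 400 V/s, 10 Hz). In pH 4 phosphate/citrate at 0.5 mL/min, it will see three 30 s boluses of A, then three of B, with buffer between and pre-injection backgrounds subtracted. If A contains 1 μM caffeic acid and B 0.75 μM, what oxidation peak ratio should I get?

We are borrowing a method developed largely on dopamine, so let's ask what it needs from the analyte. The molecule should adsorb in proportion to concentration, oxidise reproducibly and wash away without permanently changing the carbon. Caffeic acid has the same catechol group and undergoes the same two-electron, two-proton oxidation. It lacks dopamine's positive charge, but at pH 4 it is mostly neutral and can adsorb through its conjugated structure. Any difference in absolute sensitivity cancels between A and B.

Could its oxidation products foul the fiber? Since B always comes second, a progressive loss would exaggerate the difference. A 10% sensitivity drop between the sets would move A/B from 1.33 to about 1.48. However, film formation is favoured by high concentrations, higher pH and long-lived quinone. We have at most 1 μM in acid, and the sweep to −0.4 V reduces much of the quinone within milliseconds. Reaching 1.4 V also continually renews the carbon surface, while 15 minutes of preconditioning takes care of most of the initial change caused by scanning. Drift that large over six boluses is unlikely, and it would show as a trend within each triplicate.

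We also rely on adsorption sites remaining mostly empty, since saturation would push the ratio towards one. At 1 μM and below, with a mostly neutral molecule and only about 90 ms to accumulate between scans, strong saturation is unlikely. Mild curvature would have little effect across such closely spaced concentrations, and 30 seconds gives both solutions ample time to approach a steady response.

We should get an A-to-B oxidation peak ratio of about 1.33, with B's background-subtracted peak about 75% of A's.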